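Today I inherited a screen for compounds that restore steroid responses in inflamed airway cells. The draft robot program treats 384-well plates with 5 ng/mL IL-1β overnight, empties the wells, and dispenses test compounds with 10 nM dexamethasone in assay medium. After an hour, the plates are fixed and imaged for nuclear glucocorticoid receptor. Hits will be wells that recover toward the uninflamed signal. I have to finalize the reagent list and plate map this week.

I should include 5 ng/mL IL-1β in the assay medium for every inflamed well. As drafted, the robot removes the cytokine, and I could be left with no deficit for any compound to rescue. Suppression appears to need both hours of exposure and live signaling during the challenge. I cannot count on receptor depletion to carry it over, since overnight treatment removes only a modest share.

For planning, I will assume about 70% of the steroid-only nuclear signal with cytokine throughout, and close to 100% with the draft program. Those estimates rest on a single cell line, so a pilot comes before the library.

The pilot will cross overnight IL-1β, present or absent, with challenge IL-1β, present or absent. All four groups get dexamethasone and the same aspiration steps, alongside vehicle and cytokine-only wells. I will divide each group's nuclear intensity by the steroid-only value and multiply by 100. Extra continuous-exposure wells will get 1 µg/mL IL-1 receptor antagonist as a rescue control. Screening starts once the deficit repeats on separate days.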